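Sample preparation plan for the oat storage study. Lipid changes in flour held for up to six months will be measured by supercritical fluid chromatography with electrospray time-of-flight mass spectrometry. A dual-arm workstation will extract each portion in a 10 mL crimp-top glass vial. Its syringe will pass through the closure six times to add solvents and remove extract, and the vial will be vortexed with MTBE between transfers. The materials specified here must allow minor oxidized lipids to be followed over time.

Vials will be sealed with unbacked PTFE discs. Standard PTFE/silicone septa are unsuitable because successive punctures break the facing, allowing MTBE to dissolve out polysiloxanes that can suppress weak lipid signals. Eliminating the silicone should shrink this background about a hundredfold. A conical, side-port needle will be used, as blunt needles can core the discs. The discs do not reseal, so vials will wait near 4°C and be processed promptly. Because the gain is untested on this workstation, fully pierced and vortexed blanks will first be screened for peaks 74.019 Da apart.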